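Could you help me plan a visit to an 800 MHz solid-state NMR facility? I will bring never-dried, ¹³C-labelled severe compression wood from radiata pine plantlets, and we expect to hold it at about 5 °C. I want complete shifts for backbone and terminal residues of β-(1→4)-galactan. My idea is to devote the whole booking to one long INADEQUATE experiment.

Bring labelled opposite wood from the same stem, and budget for a pair of spectra. At 600 MHz and room temperature, INADEQUATE of your kind of wood distinguishes only about two of the six galactose carbons. Cross-polarisation proton-driven spin diffusion (CP-PDSD) with opposite-wood subtraction reveals them all. Your field and temperature are different, so I regard that route as the best bet and would begin with a quick check.

1. At your working temperature, take 1D CP spectra and direct-polarisation (DP) spectra with a 2 s recycle delay from both tissues. They cannot identify galactan by themselves. However, additional sharp DP lines near 78.5 and 74.5 ppm in the compression wood would be a reason to try DP INADEQUATE first, since it suits mobile galactan.

2. Without such lines, proceed to 2D CP-PDSD. Start from the 600 MHz recipe of 30 ms mixing, 1 ms ramped contact, 2 s recycling, about 7 ms of indirect acquisition and 12 kHz spinning. Check where spinning sidebands fall at your field, and apply any adjustment to both samples.

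3. Process the pair alike, using 50 Hz exponential broadening along the direct axis and a squared sine bell along the indirect axis.

4. Take slices through galactose C4, at 78.5 ppm for the backbone and 69.5 ppm for the ends. Form compression − k × opposite at each, starting with the k that balances cellulose C4 at 89 ppm.

5. Change k and retain only full patterns that do not move. Look for backbone C1 near 105 ppm, C2, C3 and C5 around 72–75 ppm, and C6 near 62 ppm.

Do not read amounts from the result, because CP favours rigid material and opposite wood is an imperfect blank. Reserve most of your booking for the two PDSD runs, with the 1D spectra first.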